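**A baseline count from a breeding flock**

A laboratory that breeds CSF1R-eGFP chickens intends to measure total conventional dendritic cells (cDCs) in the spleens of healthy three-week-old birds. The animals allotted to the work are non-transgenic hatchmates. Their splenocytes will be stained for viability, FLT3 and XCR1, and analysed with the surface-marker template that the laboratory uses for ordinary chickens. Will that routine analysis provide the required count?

It will. Splenic cDCs are undercounted in transgenic birds of this line when analysis begins with an eGFP gate, because some of them fluoresce weakly or not at all. These hatchmates carry no reporter, and their template selects on surface staining, so that loss cannot occur.

Exclude dead cells and doublets, then count the FLT3-high XCR1-positive cluster, verifying its edges with fluorescence-minus-one controls. Multiply its share of live singlets by the spleen's live-cell yield. Use the routine template and report the result without adjustment.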